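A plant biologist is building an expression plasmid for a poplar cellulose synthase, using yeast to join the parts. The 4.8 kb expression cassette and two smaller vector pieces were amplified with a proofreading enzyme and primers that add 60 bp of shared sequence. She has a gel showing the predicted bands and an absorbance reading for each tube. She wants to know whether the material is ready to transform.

Start with what each observation measures. Migration reports approximate length, and absorbance reports total nucleic acid. Recombination, however, depends on the terminal bases. Losing an overlap removes 60/4800 of the cassette, about 1%, so useless molecules can look normal. Selection also misses the loss, because the marker and origin can circularize alone.

A useful test must therefore depend on the ends being present. PCR does, provided its primers match only the outermost 20 or so bases. The original tailed primers would bind further inward and restore missing sequence.

It follows that she should re-amplify each purified, diluted fragment with short terminal primers, alongside water and, if available, a correctly assembled plasmid. Failure of the fragment alone suggests incomplete ends, while failure of the plasmid too calls for troubleshooting. Success shows that at least some molecules are whole.

Since accuracy cannot help a fragment that never joins, she should remake failures from the original template with another polymerase, even a less accurate one, then retest and sequence the finished plasmid. Evidence across templates is sparse, so junction PCR should confirm assembly.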